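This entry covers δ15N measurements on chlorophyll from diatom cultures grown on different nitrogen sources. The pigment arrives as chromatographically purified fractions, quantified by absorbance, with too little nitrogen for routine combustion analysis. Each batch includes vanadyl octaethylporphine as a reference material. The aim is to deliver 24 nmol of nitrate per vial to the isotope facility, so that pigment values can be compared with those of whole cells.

Each isotope value comes from pigment nitrogen that has been oxidized to nitrate and then reduced by bacteria to nitrous oxide. Incomplete oxidation can distort it. Poor recovery is easily blamed on insolubility, but the dried reference converts almost entirely, without ultraviolet treatment, when the persulfate is strongly alkaline.

1. Dissolve 2.0 g of sodium hydroxide and 1.35 g of recrystallized potassium persulfate per 100 mL, giving 0.5 M and 0.05 M. This step matters most. The oxidant consumes about 0.1 M hydroxide as it breaks down, which is the likely, though unproven, reason weaker recipes fail.

2. Dispense 6 nmol of pigment per combusted vial, because each molecule contains four nitrogens. Do not scale up using a yield from a less alkaline recipe, as you could overshoot about tenfold.

3. Irradiate the diatom fractions with ultraviolet light for six hours in dichloromethane. The evidence for omitting this is slim and does not extend to natural extracts. For each material, including the reference, run unexposed splits, and retire the step once both yield and δ15N agree.

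4. Evaporate to complete dryness, since leftover solvent can consume oxidant. Add about 1 mL of reagent and tighten the cap to prevent losses. Autoclave, beginning with a 55-minute cycle at 120°C.

5. Determine nitrate by chemiluminescence and calculate yield as (moles of nitrate − moles of blank)/(4 × moles of pigment). The reference should approach 100%. If it does not, check the reagent's alkalinity before anything else, because longer irradiation would leave a faulty reagent uncorrected.

6. Take blanks through the whole procedure, including chromatography, and use as little solvent as practical. Solvents can contribute most of the background nitrogen.

7. Compare the reference's δ15N with its elemental analyzer value. Agreement within about 0.4‰ is attainable, and a larger offset calls for another look at recovery and blanks before the culture results are reported.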